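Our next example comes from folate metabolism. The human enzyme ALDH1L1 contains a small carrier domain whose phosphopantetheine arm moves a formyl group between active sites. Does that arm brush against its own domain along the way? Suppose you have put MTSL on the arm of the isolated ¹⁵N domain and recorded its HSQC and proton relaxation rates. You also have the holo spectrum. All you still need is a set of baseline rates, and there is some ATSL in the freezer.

Reduce the sample you already have with ascorbate, and use that as your baseline. Be certain that the paramagnetic data are complete, then add five equivalents of ascorbic acid from a 200 mM stock. Give it two hours at 25 °C, keeping DTT and TCEP away because they release the label. Verify the pH, wait until the restored peaks grow no further, and rerun your experiments. Subtracting each reduced R₂ from its paramagnetic value gives Γ₂.

The freezer option is risky because a baseline has to reproduce the arm's motion. Reduction adds a single hydrogen atom, while ATSL brings a different head group that can pin the arm in two slowly exchanging states. Your most revealing peaks then split, although the mass spectrum shows one species. Use one member of a pair, and your intensity ratio roughly doubles, pushing a close contact artificially far away.

We do not know how widespread this is among carrier proteins. So compare whichever reference you use with holo, and accept it only if the peaks remain single and little shifted.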